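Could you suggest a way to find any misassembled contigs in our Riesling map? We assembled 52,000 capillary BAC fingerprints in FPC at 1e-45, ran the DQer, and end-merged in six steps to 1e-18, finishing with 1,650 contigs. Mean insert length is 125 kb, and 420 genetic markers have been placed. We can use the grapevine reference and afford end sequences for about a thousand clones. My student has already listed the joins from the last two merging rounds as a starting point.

Have your student make a different list first, ranking contigs by their share of questionable (Q) clones. The DQer leaves Q-rich contigs intact whenever they withstand its stricter cutoffs. Strongly supported false joins can therefore date from your first build and appear nowhere among the merges.

1. Select contigs above about 20% Q, or twice your map's mean, skipping tiny ones with one Q.
2. Add those with linkage group conflicts, Q-rich ones first, plus some late merges and random low-Q controls.
3. Sequence ends along each contig and mask repeats. Keep unambiguous, properly oriented pairs within about 250 kb on the reference.
4. Confirm a chimera only when two or more clones support each of two chromosomes or distant clusters. Remove or reassign lone dissenters. Allelic clones sharing an interval are no reason to split.
5. Rebuild confirmed cases more strictly, but expect to cut many manually at the anchors. Verify that each piece has one location.

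Not every lab finds Q fraction predictive, so compare your candidates' confirmation rate with the controls' before spending the whole budget.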